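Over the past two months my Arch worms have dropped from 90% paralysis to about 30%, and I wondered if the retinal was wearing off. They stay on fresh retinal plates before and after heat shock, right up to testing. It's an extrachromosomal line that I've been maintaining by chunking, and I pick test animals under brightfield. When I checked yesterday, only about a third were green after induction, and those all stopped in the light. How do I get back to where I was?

Your retinal is fine, since every green worm still stops. Most of your animals have almost certainly lost the array. Extrachromosomal arrays pass to only some progeny, and chunking lets non-carriers take over, which you can't see under brightfield.

1. Single 10 to 15 L4s carrying the co-injection marker, if there is one. Otherwise, heat shock a plate and single the green animals, expecting somewhat smaller broods.
2. Score their progeny and keep the two or three plates with the best transmission. If you need heat shock to score them, induce a sample and propagate the siblings.
3. Maintain the line by picking five to ten carriers each generation instead of chunking.
4. Choose test animals by fluorescence. Keep the look brief and dim, since it can activate Arch, and allow about 30 minutes in the dark before testing. Non-green siblings make good controls.
5. Freeze the recovered line as soon as you have enough animals.

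Picking green animals should put you back at 90% or better in your very next assay, and rebuilding the stock takes a week or two. If transmission stays poor, thaw an early stock if you have one. For long-term use, integrate the array and outcross four to six times, after which you can chunk freely.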